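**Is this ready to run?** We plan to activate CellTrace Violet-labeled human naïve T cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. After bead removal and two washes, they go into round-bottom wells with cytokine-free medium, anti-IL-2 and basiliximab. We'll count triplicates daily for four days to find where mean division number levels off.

**Best answer:** Your measurement comes days after you cut off something the cells live on. When one signal supports both growth and survival, removing it can empty a culture before the informative time point. Here that signal is IL-2, and your plateau would rest on a few survivors. You could mistake the time when cells ran out for the time when division ended.

Replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and also 31.6 U/mL IL-2. Although that exceeds what the antibodies neutralize, under this blockade it improves survival without extending division. Keep antibodies-only and medium-only controls. The supplemented wells should retain more cells late, while matching the antibodies-only mean division number wherever both have enough cells. If they divide further, lower the IL-2.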